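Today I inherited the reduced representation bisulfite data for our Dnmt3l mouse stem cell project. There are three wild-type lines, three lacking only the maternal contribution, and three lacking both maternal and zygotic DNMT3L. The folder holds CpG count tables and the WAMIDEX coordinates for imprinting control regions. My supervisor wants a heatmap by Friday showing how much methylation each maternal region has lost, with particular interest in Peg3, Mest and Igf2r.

Above all, I need to look between and around the catalogued intervals before averaging anything. Their edges are estimates, and this library samples scattered fragments. If one real region is listed as two pieces and my reads sit in the middle, a plain intersection could throw away almost everything, and I would wrongly blame the sequencing.

So I will keep the whole genome for testing, with cutoffs of 20 or more reads in every line, a change of 25 percentage points or more, and q ≤ 0.01. Then I will draw each locus with 2 kb margins, showing nonsignificant CpGs too, and tally tested and hypomethylated sites for intervals, gaps and margins separately.

What would convince me that an outside site belongs? It should be about half methylated in wild type and nearly bare in the maternal-only lines. The combined mutants are a poorer guide, since losing zygotic DNMT3L moderately reduces methylation in many other places.

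If a gap behaves that way, I will fuse its two intervals. If a run continues off an edge across replicates, I will move the edge to its last convincing covered CpG. Adding a fixed margin everywhere would risk watering down the scores, and I expect most entries to stay untouched.

Next I will freeze the coordinates for all nine lines. Each heatmap cell will be the mean of 100 × methylated reads / total reads over CpGs with enough depth in every line, regardless of significance. A companion table will list each change, with before-and-after scores and site counts. I will check that controls remain around half and that added sites track the well-annotated regions. A shortage of hits will not count as a retained imprint.

This approach rests on few loci, and picking edges from these same lines could flatter the effect, so key changes need independent lines or allele-specific reads. My edges are only for scoring and do not define the functional element. If even the surroundings lack reads, or my controls have lost the imprint, I will mark the locus unassessable.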